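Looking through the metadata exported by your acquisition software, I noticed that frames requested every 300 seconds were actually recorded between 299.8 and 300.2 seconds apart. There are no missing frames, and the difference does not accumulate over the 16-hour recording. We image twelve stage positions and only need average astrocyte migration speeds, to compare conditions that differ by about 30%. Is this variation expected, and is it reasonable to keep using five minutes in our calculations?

Yes, that variation is expected, and five minutes is fine for your calculations. Small timing differences normally come from stage movement, autofocus and software overhead when imaging several positions.

An error of 0.2 seconds in 300 changes any single speed measurement by at most 0.07%, which is negligible beside a 30% difference between conditions. Since it does not accumulate and no frames are missing, the effect on average speeds is smaller still. The twelve positions are imaged at slightly different times, but each is still revisited every five minutes, so no correction is needed.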